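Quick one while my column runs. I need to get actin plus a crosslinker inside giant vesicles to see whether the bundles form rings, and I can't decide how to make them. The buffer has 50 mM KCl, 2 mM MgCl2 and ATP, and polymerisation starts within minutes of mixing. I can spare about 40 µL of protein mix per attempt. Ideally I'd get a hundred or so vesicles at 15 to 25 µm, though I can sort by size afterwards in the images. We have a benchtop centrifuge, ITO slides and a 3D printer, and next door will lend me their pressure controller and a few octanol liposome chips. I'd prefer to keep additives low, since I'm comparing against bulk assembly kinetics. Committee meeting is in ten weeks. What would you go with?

I'd use inverted emulsion transfer in your centrifuge. It tolerates salt, needs no surfactant and gets you from mixing to imaging in about 15 minutes. Sizes will vary, but a hundred in your range is realistic.

For a first attempt:

- Disperse DOPC at about 0.5 mg/mL in mineral oil with 0.1 mol% fluorescent lipid. Sonicate for 30 minutes and keep it dry, since humidity hurts yield.
- Layer 200 µL over 300 µL of outer buffer and leave for 30 to 60 minutes to form the monolayer.
- Use about 200 mM sucrose inside and glucose outside, with the complete outer solution 10 to 20 mOsm higher.
- Mix 10 to 20 µL of inner solution on ice, adding actin last, and note the time. Immediately emulsify in 400 µL of cold lipid oil by dragging the tube across a rack a few times.
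- Layer this on top and spin at about 300 g for 5 to 10 minutes, cold if possible.
- Remove the oil, collect from the bottom with a fresh cut tip and image on casein-coated glass.

Spend the first fortnight practising with fluorescent dextran in your real buffer. If the vesicles are too small, emulsify more gently, and if they stall at the interface, spin harder. Run your bulk controls with the same sucrose and temperature history. Keep the smaller vesicles in your analysis too, because tighter confinement favours single rings, and record actin brightness, since loading varies.

If yield is still poor by week four, print a cDICE chamber and mount it on a small motor. It encapsulates quickly and is well established for actin, but takes some tuning. The octanol chips are worthwhile only if uniform size becomes essential, as they usually need poloxamer and glycerol, and your protein could polymerise while you stabilise the flows. Electroformation is too slow and encapsulates protein poorly, so the ITO slides can stay in the drawer.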